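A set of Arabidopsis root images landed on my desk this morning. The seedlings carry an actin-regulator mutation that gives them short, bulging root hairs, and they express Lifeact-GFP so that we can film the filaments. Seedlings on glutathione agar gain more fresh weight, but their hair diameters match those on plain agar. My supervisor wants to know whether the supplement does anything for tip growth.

The usual move is to compare the two sets of fluorescent seedlings and declare no effect, but that assumes Lifeact leaves hair shape alone. It alters actin dynamics, and if it has partly corrected these hairs, glutathione has less room to show a benefit. The evidence for such masking comes from one yeast mutant, so in plants I must check directly.

My priority is reporter-free siblings. I'll grow wild type and mutant, tagged and untagged, on both agars, and measure hair diameter in bright field. Slimmer hairs in the untreated tagged mutant would indicate suppression. Fresh weight can't tell me that.

Within each independent sowing, I'll calculate rescue as untreated minus treated diameter. Untagged rescue minus tagged rescue estimates masking, which I'll report with a confidence interval. If the reporter moves either baseline or response, I'll use untagged plants and stain actin with phalloidin.

Should they also show nothing, a line lacking a glutathione-degrading enzyme, tested with and without supplement, could expose an effect. Stronger rescue there would favour the intact molecule over nutrition.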